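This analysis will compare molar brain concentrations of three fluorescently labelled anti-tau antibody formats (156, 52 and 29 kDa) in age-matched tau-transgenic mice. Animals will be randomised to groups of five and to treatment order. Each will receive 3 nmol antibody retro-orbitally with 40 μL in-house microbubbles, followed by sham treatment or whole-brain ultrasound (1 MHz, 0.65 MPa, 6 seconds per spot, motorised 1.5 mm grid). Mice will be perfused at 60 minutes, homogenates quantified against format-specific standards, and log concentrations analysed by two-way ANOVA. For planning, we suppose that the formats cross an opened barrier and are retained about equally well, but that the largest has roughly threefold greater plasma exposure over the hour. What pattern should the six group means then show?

The straightforward expectation is three low sham means and three substantially higher ultrasound means. With equal molar doses, similar passage and similar retention, brain accumulation should follow plasma exposure. After ultrasound, the 156 kDa format should therefore reach roughly three times the molar concentration of the 52 and 29 kDa formats, which should be close to each other. That is a gap of about 0.5 log10 units. The largest format may also lead among the shams, although those values could be near the quantification limit.

On the log scale, we expect main effects of treatment and format. An interaction is not required, because if sham uptake also scales with exposure, ultrasound will multiply all three means by a similar factor. If the shams sit together at the assay floor, an interaction could appear for that reason alone.

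This reading could be undone if ultrasound opened the barrier more in one format group. Opening does vary between animals, and in-house microbubbles can vary between preparations and over a session. To create or cancel the predicted gap, however, that variation would have to track format and amount to about threefold in the group means. The mice are age-matched and receive the same bubble volume and acoustic settings, the motorised grid averages over many spots, and both allocation and treatment order are randomised. Differences in skulls or bubbles should therefore add scatter within groups, which the ANOVA accounts for, without systematically favouring a format. Five animals per group will leave small differences between the fragments unresolved, but a chance threefold imbalance is unlikely.

The straightforward reading holds. We will interpret an approximately threefold lead for the largest format after ultrasound as a format effect consistent with its greater plasma exposure, and report the ratios with confidence intervals.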